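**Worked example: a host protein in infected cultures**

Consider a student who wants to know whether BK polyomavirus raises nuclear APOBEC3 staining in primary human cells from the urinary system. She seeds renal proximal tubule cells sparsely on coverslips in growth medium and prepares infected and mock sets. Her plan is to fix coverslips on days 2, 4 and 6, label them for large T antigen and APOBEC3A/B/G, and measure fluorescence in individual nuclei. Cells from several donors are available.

A sampling schedule must suit the cells being sampled. In quiescent, differentiated urothelium, such as the lining of a cultured ureter, a first-week harvest is misleading. Detectable APOBEC3 there accompanies the late extrusion of infected cells and lies mainly in their virus-negative neighbours, so fixation is put off until roughly day 21.

This student, however, has dividing kidney cells in a monolayer. Infection advances within days in such cultures, and there is no resting, stratified epithelium whose late response she must await. Holding the coverslips for three weeks would risk losing the infected layer while the mocks became overgrown.

She should proceed on days 2, 4 and 6 as planned. At each point, she fixes infected and mock coverslips together, stains them in one batch with positive and secondary-only controls, and images them at identical settings. She then subtracts background and compares nuclear intensity within each donor, recording large T antigen status for each cell. Because her antibody recognises three related proteins, attributing any increase to APOBEC3B requires a more specific assay.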